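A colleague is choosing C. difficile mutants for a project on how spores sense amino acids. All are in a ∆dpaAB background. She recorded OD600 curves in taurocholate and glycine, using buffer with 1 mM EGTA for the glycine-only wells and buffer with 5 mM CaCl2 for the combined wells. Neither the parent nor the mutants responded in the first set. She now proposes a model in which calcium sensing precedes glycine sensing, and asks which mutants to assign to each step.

A germination curve appears to reflect two uses of calcium: signaling at tenths of a millimolar and above, and a low-micromolar requirement, probably as a cofactor. Her EGTA removes both, so even spores that sense glycine perfectly would stay dormant. These curves cannot order the pathway or place the mutants.

She should repeat the glycine-only wells in untreated buffer with 0.2% taurocholate, 50 mM glycine and no added calcium, using ∆cspC to measure settling. If the parent germinates, the calcium signal is no prerequisite, and her model needs revising. Mutants that fail there but respond to taurocholate plus millimolar calcium become candidates for a glycine-sensing defect. Weak responses need confirming by pro-SleC cleavage.

Depletion belongs on another plate. She should titrate the parent with 0–50 µM EGTA, sampling closely at 2–10 µM, then test the lowest blocking dose and equimolar CaCl2 separately, together and with neither. At least partial rescue, without stimulation by calcium alone, would justify adding a trace requirement to her model. She should mark it as inferred, since no target is known and EGTA binds other metals.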